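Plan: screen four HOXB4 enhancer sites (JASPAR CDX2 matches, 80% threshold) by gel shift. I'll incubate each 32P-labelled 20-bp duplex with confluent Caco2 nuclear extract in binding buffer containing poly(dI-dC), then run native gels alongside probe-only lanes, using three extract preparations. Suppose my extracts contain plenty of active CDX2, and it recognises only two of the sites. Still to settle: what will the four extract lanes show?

Your extract contains many DNA-binding proteins, so the first question is whether they could shift all four probes regardless of sequence. To obscure the result, they would need to capture about as much probe as CDX2 does and migrate near the same position. That is unlikely with the usual large excess of poly(dI-dC), which absorbs most indiscriminate binding. A 20-bp duplex also offers little spare DNA, and you have plenty of active CDX2 to give a strong specific signal.

Another sequence-specific protein could bind, since CDX2 motifs are AT-rich and resemble other homeodomain sites. That might add a band to an individual lane, but it would have to be both strong and similar in mobility to pass for CDX2. Nothing here gives a particular reason to expect that. The 80% match only nominates candidates, so it is unsurprising for two to fail.

I would expect the two recognised probes to give a clear retarded band at about the same position, possibly differing in intensity, with remaining free probe below. The other two extract lanes should lack that band and show mostly free probe, perhaps with some weaker bands shared across lanes or at other positions. The probe-only lanes should show just free duplex, and the pattern should hold across your three preparations. Score the distinct complex, and before naming it CDX2 in a report, confirm it with an antibody supershift and unlabelled wild-type versus mutant competitor.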